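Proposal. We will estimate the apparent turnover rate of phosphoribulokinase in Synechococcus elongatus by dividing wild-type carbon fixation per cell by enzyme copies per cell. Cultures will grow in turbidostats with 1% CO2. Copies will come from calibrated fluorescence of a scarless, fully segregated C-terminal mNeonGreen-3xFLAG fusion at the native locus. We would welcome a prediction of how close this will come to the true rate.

Review. The numerator and denominator come from different strains, one of them altered to permit the measurement. Such a quotient holds only if the alteration leaves the measured amount alone. Adding a reporter can change a protein's steady-state level despite native regulation, and brightness standards cannot disclose this.

Here the flux is carried by the full wild-type enzyme pool but credited to the pool in the fusion strain. With this organism and tag, that pool is likely to be about half as large, perhaps owing to degradation. I would therefore expect a rate about twofold too high. The enzyme would seem to work nearer its limit than it does, and might be mistaken for a bottleneck.

Please state that tagging is expected to lower abundance, and double the count for preliminary calculations. That default has a narrow evidential base, and your conclusion depends directly on it, so also budget for measuring it. About four matched cultures per strain, compared by mass spectrometry of shared native peptides in whole-cell lysates, would serve. Normalize to the bulk proteome and avoid Gap2 as a reference, because an untagged partner in a complex can fall along with the tagged one. Divide the fluorescence count by the tagged-to-wild-type ratio, and use that as your denominator.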